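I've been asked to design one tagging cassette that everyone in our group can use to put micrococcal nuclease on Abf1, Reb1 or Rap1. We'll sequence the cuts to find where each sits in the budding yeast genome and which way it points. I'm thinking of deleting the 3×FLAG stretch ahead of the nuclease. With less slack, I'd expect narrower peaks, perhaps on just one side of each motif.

What would that deletion actually buy me? It takes the linker from 33 residues to eight, but doesn't sharpen cuts. Patterns stay essentially as they were or, going by bench experience, sometimes vanish. With C-terminal tags, Abf1 cuts both sides either way, Reb1 cuts mostly upstream either way, and Rap1 needs the long version. I'd lose one of our three maps and improve neither of the others.

Direction has to come from the analysis. My protocol will specify permeabilized cells, 2 mM calcium, 30°C and about 30 seconds. I'll scale end counts by genome size over mapped fragments, subtract similarly scaled free nuclear MNase, and average across 100 bp around strand-aligned motifs (p < 0.001). One dominant flank reveals orientation. Equal flanks leave it open, and then tagging the other terminus is worth a try, without any guarantee.

Anyone adding a 20-minute sample will need separate evidence for its poor-motif peaks.

I'm ordering the cassette with all 33 residues: eight from the vector, then 3×FLAG and its joining residues.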